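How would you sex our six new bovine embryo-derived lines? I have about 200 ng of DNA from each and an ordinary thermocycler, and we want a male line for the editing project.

I'd use bovine amelogenin PCR, which distinguishes the X and Y copies by size. With the commonly used published primers, females give one band at about 280 bp and males add a second at about 217 bp, so the X band serves as your internal control.

- Use 10 to 20 ng of DNA in a 25 µL hot-start Taq reaction with 0.2 to 0.4 µM of each primer, leaving plenty for repeats.
- Start with 95°C for 3 minutes, then run 35 cycles of 30 seconds each at 95°C, the published annealing temperature (usually near 58 to 60°C) and 72°C. Finish with 5 minutes at 72°C.
- Run the products on 2% agarose alongside bull, cow and water controls.

Confirm your candidates with bovine SRY PCR plus an autosomal control, which stops a failed reaction from looking female. This also works as the main assay if you already have those primers.

If the lines grew on mouse feeders, include feeder-only DNA to check for cross-amplification. Male bovine feeders can give a false male result, so you would need feeder-free samples in that case.

Before editing, karyotype your two best male lines and freeze early stocks, since PCR won't tell you whether their chromosomes are normal.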